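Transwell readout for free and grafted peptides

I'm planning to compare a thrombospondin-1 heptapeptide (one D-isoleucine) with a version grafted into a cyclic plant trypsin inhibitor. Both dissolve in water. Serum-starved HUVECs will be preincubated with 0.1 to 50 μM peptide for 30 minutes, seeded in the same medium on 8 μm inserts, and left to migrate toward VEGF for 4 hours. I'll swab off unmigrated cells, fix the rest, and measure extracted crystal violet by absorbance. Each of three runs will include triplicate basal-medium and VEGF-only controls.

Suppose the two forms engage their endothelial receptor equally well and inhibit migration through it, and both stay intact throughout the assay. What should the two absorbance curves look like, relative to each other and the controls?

Let's imagine we get two tidy falling curves and good controls, yet draw the wrong conclusion. Working backwards, absorbance counts cells on the underside, and neither control contains peptide. If a peptide killed or detached cells, we would score that as inhibited migration.

How much damage would that take? To mimic strong inhibition, we would need to lose a large share of the cells within four and a half hours. That usually requires membrane lysis or rapid loss of adhesion. A soluble heptapeptide is too short to be a likely pore former at 50 μM, and cyclic trypsin inhibitor scaffolds are generally well tolerated, unlike the membrane-active cyclotides. Thrombospondin signalling can cause endothelial apoptosis, but substantial cell loss usually takes longer. Toxicity is therefore unlikely to shape these curves, although a signal well below basal would justify a viability check.

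With equal receptor engagement and no degradation, we should see two roughly superimposed curves on a molar axis. Both should start near the VEGF-only absorbance, if 0.1 μM is below the active range, and fall with dose toward the basal value, possibly levelling off above it. Their half-maximal concentrations should be similar, since any stability advantage from grafting has nothing to act on here.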